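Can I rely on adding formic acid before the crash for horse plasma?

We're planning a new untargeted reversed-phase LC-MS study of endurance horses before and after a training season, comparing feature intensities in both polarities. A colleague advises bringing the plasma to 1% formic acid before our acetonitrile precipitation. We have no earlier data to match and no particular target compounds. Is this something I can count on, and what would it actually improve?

Yes, use it. The effect is known for plasma precipitated with acetonitrile and run by untargeted reversed-phase LC-MS, which is the workflow you are applying to horses. Expect higher average signal in both polarities and better reproducibility, mainly in positive mode. You give up a few features compared with an unacidified crash, but get stronger, steadier measurements.

Don't describe the gain as more complete recovery. Release of metabolites from proteins is one possible explanation, but so are changes in solubility or ion suppression.

For each 50 µL of plasma, mix in 5.6 µL of 10% aqueous formic acid. After the same interval for every tube, add four volumes of cold acetonitrile. Vortex, chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C and keep the supernatant.

Stick to that dose and sequence. Increasing the acid to as much as 5% adds nothing, and putting it in the finished extract won't boost signal. Prepare both time points this way, along with all your blanks and pooled controls.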